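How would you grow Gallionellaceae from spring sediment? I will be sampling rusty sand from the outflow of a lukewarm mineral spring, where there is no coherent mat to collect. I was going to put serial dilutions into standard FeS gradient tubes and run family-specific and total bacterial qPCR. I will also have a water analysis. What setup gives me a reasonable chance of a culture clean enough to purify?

Use liquid medium, and leave an FeS-free shelf beside the plug. For mats rich in Gallionellaceae, this gives a large majority at high dilution. The standard semisolid overlay gives under a tenth of bacterial 16S copies, so you inherit a long cleanup. Other spring material appears to benefit too, although the advantage isn't established for sparse populations, which your sand could hold.

1. Copy the water's Na, K, Mg, Ca, inorganic carbon and pH in your medium. Include 0.19 mM ammonium and 0.29 mM phosphate.
2. Let 1–2 mL of medium with 0.5% agarose solidify in a 10 mL screw-cap tube.
3. Combine FeS suspension and medium 1:1, add 1.3% agarose, and autoclave. Lean the tube at about 45° and set 0.5–0.8 mL against one side. The base left uncovered is your shelf.
4. Add 4.0 mL of medium without agarose, leaving air above it.
5. Add 100 µL of sediment diluted 10^-4 to 10^-6, and hold near spring temperature for 14 days.
6. Run your qPCR on the shelf precipitates. Even mats give only a minority at 10^-4, so don't judge by that tube.
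7. Pass the best culture through three or four dilution series to 10^-7. Confirm purity and identity, as you may recover something other than the sand's dominant lineage.

Since your material is different, make the first run a comparison. Put identical dilutions into duplicate shelf and semisolid tubes with the same medium and volume, and include uninoculated blanks. On day 14, compare whole-tube Gallionellaceae copies and shares, accepting only counts well above the inoculum as growth. That tells you which design suits the sand, without telling you why.

If neither grows, measure oxygen and Fe(II) where oxides collect and try heavier inocula. Otherwise, continue with the shelf if its lead exceeds the scatter between duplicates, and stay with semisolid tubes if it doesn't.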